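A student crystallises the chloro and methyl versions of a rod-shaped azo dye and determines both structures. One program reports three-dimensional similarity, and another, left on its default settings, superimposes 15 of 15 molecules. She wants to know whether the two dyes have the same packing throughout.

1. What could still differ?

Half the molecules could, since alternate ones suffice for a 3-D construct in XPac. Stacking could also escape Mercury, whose 15 rods may all belong to one double layer.

2. What should she do next?

She should inspect the XPac construct for skipped molecules, then overlay 30 in Mercury with molecular differences allowed, confirming visually that the cluster reaches past a double layer.

3. When may she call the dyes isostructural?

She may when the construct omits no molecules and all 30 overlay. Otherwise, she should describe only the shared portion as matching.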